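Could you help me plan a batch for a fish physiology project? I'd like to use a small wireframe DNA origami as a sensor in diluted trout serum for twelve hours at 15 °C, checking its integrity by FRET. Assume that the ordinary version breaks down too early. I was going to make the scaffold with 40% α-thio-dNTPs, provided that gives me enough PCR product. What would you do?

I'd make 20% of each dNTP your first choice. Getting enough product doesn't tell you that it will fold. In small wireframes, 35% or more can give poorer assembly, and poorer survival in mouse serum, than 20%. For trout serum, treat that survival penalty as a risk. The rough doubling of survival that 20% can give comes from a bipyramid in diluted mouse serum, so your gain needs measuring.

Make scaffolds at 0%, 20% and 35%, gel-purify them, and fold each with a tenfold excess of staples. Examine them on a gel, and by atomic force microscopy if you can.

Next, hold replicates for twelve hours at 15 °C in your serum and in matching nuclease-free buffer. Include donor-only particles, and finish with DNase to establish the fully degraded signal. FRET sees only the labelled sites, so keep the gel check.

If nothing lasts long enough, try protected staples, crosslinking or a coating. Otherwise, scale up 20%, unless 35% gives you good folding together with longer life.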